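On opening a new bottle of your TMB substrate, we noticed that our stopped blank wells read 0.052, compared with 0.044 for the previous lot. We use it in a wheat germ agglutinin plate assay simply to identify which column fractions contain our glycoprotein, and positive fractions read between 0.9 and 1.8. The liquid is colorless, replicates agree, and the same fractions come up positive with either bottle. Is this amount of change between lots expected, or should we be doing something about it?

Yes, a change that small is expected between lots, and you don't need to do anything about it. The difference of 0.008 is less than 1% of your weakest positive, and both blanks are comfortably low. Colorless substrate, agreeing replicates and the same positive fractions all show that the new bottle is working properly.

Carry on subtracting each plate's own blank. Store the bottle cold and dark, and pour out what you need rather than pipetting from it. It would only need another look if the liquid turned blue or the blanks climbed steadily past about 0.1.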